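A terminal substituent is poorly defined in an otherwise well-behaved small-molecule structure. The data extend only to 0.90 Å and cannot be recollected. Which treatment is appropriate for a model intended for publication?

Usually the right treatment is a restrained two-site disorder model. At 0.90 Å that is publishable, provided you keep the extra parameters few.

Omit the substituent, refine, and let the difference map decide:

- If it shows alternative positions, split the group into PART 1 and PART 2 with occupancies summing to one. Restrain the geometry with SADI or SAME and the displacements with RIGU and SIMU. A minor component can stay isotropic.
- If it shows one elongated site, or the second occupancy refines below about 10% without improving the map, keep a single position with mild displacement restraints.
- If it shows a ring or smear, try a rigid idealised group in two or three orientations with shared displacement parameters.

Check the atom assignments against the chemistry too, since a wrong element can mimic disorder. Don't delete the group or use SQUEEZE on it, because it is part of your molecule.

Keep the simplest model that converges with sensible geometry and a reasonably flat map, aiming for at least eight to ten reflections per parameter. Expect a checkCIF resolution alert, and answer it by explaining why the data stop at 0.90 Å. Report the restraints and occupancies, and draw no conclusions from that group's bond lengths.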